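A hasty reader of a placental digestion protocol might dismiss the late trypsin rounds as connective tissue waste. With early rhesus placenta, they can hold the most and purest epithelial cells, possibly because the enzyme must clear surface material first.

Seawater that has passed a sterilising filter is just as easily dismissed as empty. Yet many of the smallest microbes slip through, so a survey of the filter undercounts them. In both cases, a plausible belief about where the target lies decides which fraction goes unexamined.

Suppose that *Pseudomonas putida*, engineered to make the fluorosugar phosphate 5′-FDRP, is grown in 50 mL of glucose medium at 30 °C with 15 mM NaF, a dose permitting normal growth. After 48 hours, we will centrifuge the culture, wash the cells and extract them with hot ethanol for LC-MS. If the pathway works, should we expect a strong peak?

This plan also chooses a fraction before locating the target, and will miss whatever sorts into the other. The spent medium corresponds to the late digests and the filtrate, and the belief is that charge keeps a molecule inside cells. If that fails, a working pathway will look inactive.

Expect little or no peak, because under these conditions 5′-FDRP lies mostly in the medium. Charge restricts passage only across an intact bilayer, and fluoride damages membranes even while growth looks normal. Leakage may explain the release, although export has not been excluded.

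Analyse the supernatant against submicromolar standards, and keep the wash. Spike pellets before extraction to measure recovery. For each fraction, multiply concentration by volume and divide by recovery, then add all three amounts and divide by cell dry weight.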